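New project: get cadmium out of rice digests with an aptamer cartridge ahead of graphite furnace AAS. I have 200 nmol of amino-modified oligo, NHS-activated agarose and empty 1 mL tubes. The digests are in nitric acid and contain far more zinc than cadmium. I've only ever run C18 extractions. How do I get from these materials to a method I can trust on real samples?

Prove zinc rejection first, since that is the likeliest failure. Couple 100 nmol of oligo overnight to 0.25 mL of agarose, prewashed with cold 1 mM HCl, in bicarbonate at pH 8.3. Block with ethanolamine and prepare DNA-free and poly-T controls. Unlike C18, skip methanol, and keep the bed wet.

Evaporate digests nearly dry, redissolve in loading medium and check the pH. In dilute buffer, any DNA tends to hold divalent metals, so compare the aptamer's binding buffer with 5 mM magnesium chloride at pH 6.0, which may suppress this. Load at 0.2 mL/min, wash with 5 mL of the same medium, and elute with 1 mL of 10 mM EDTA in paused portions, measuring every fraction.

Test 5 ng of cadmium alone, then with realistic zinc. Choose the medium where zinc washes out and only the aptamer keeps cadmium. Validate with digestion blanks, matrix-matched standards and certified rice flour, aiming for 80 to 110% recovery.

If zinc wins, run diluted digests directly with a palladium and magnesium modifier, which usually suffices for rice.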